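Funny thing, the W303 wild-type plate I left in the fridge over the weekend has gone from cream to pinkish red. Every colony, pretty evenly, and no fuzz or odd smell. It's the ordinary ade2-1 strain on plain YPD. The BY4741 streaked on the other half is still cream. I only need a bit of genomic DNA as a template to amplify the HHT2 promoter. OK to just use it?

Yes, go ahead and use it. That colour is normal for W303. The ade2-1 mutation blocks adenine synthesis, so once the colonies use up the adenine in plain YPD, an intermediate accumulates and forms a red pigment, which often deepens in the fridge. BY4741 has a working ADE2 gene, so it stays cream. The pigment won't affect your template or the PCR.

For a single amplicon, a quick lithium acetate and SDS prep is plenty:

- Suspend one colony in 100 µl of 200 mM lithium acetate with 1% SDS, and heat at 70°C for 5 minutes.
- Add 300 µl of absolute ethanol, vortex, and spin at top speed for 3 minutes.
- Wash the pellet with 70% ethanol and let it dry briefly, since leftover SDS or ethanol inhibits PCR.
- Resuspend in 100 µl of water or TE, spin down the debris, and use 1 µl of supernatant per reaction.

Pick from well away from the BY4741 half, as the two backgrounds have sequence differences. For the same reason, if you sequence the product and find a mismatch to the S288C reference, check a W303 assembly before blaming the polymerase. Use a proofreading enzyme if you're cloning the promoter.

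If you'd like future plates to stay cream for longer, add adenine to the YPD at about 40 mg per litre.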